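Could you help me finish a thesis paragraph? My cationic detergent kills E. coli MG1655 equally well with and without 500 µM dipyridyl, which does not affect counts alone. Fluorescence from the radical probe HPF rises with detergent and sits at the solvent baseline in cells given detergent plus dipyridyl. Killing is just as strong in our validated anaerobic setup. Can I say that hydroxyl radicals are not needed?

Yes, write that they are probably not required. Failed rescue is ambiguous when radical suppression is unverified, because dipyridyl that is harmless alone can increase the signal, DNA damage and killing from a membrane-active compound. Reports vary by compound, so each needs checking in co-treated cells. Yours returned to baseline, which supplies that check, and your anaerobic result agrees.

Go ahead with the usual reading. Plot survival beside fluorescence, include the anaerobic counts, and mention that HPF is not perfectly specific. You need no further experiment for this claim.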